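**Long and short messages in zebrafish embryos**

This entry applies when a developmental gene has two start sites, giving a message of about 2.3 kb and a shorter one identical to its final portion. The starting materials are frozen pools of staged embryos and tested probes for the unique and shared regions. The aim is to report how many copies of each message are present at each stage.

A rushed count will score incompletely copied long messages as short ones. Both one-step and two-step RT-ddPCR can do this, and labs disagree for reasons still unknown.

1. Extract cold without vortexing, aiming for an RNA integrity number above 9, because breakage also creates short forms.
2. **Copy 500 ng of DNase-treated RNA in a tube with SuperScript IV and one gene-specific primer just downstream of the shared amplicon.** This can keep regions joined across almost 3 kb, whereas hexamers or pooled primers separate them.
3. Partition cDNA at under 20% positive droplets, so that unrelated molecules seldom coincide.
4. Estimate long copies per droplet as −ln(1 − f), where f is the double-positive fraction. Subtract these from shared-region copies to obtain short copies.
5. Before reporting, run full-length DNA, then synthetic RNA checked by electrophoresis, to expose false fragments. The recipe's evidence is mammalian, so embryos need their own check.

For two-region checks of purified synthetic RNA, consider Poisson-corrected one-step instead. It can approach electrophoresis near 9 kb, where hexamer or oligo(dT) priming can lose linkage.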